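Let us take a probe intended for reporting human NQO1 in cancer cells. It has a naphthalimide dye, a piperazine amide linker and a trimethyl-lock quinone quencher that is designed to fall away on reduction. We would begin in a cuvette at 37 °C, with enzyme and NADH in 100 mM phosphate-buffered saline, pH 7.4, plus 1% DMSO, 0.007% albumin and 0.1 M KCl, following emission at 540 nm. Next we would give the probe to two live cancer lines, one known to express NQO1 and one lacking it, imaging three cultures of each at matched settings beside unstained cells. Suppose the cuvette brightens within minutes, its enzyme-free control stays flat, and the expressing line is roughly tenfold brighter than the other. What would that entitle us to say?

The cuvette signal requires reduction followed by lactonization, and brightening within minutes shows that both are fast enough for ordinary cell incubations. Your albumin is roughly 1 μM, so it could bind some of a micromolar probe, but it evidently does not prevent turnover. Provided it is also in the flat control, it cannot explain the rise.

In cells, a few micromolar probe consumes little reducing power compared with a continually regenerated NAD(P)H pool of roughly hundreds of micromolar. Abundant NQO1 could, however, process probe as fast as it enters, making brightness a measure of delivery. That would distort the ratio without creating a false positive.

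The lines may also differ in uptake, efflux, acidic trapping of the released amine and other reductases. Differences of roughly twofold or threefold would be unsurprising, but a tenfold difference in the predicted direction is much more simply explained by the enzyme you have shown activates the probe.

You could therefore say that NQO1 rapidly switches on the probe in vitro, and that it distinguishes these two live lines, most likely through NQO1 activity. Tenfold is the imaging contrast, not an activity ratio. Claiming exclusive specificity would need knockout or re-expression within one line.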